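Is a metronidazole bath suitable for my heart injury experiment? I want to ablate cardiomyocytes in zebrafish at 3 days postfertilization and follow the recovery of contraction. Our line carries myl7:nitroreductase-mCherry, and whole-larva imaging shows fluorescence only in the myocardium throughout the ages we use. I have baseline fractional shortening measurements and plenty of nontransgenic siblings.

Yes, go ahead with the bath. Delivery becomes a concern when the driver also puts nitroreductase in cells you need to keep. With gfap, for example, bathing exposes both cardiac and central glia, so altered heart function could reflect brain damage. Caudal vein injection can then favor the heart.

Your expression is confined to the myocardium. The promoter already provides the selectivity, and injecting would add handling and a wound with no second population to protect.

Pilot the concentration and duration, and use the lowest exposure that produces the injury you need. Keep the dishes protected from light. Include transgenic larvae in matched vehicle, plus nontransgenic siblings in metronidazole to reveal drug effects unrelated to ablation.

After treatment, wash out the drug and image all groups with identical settings. Subtract background and calculate cardiac signal loss as 1 − treated mean / vehicle mean for the transgenic fish. Then follow fractional shortening alongside controls of the same age, since the heart is still developing during recovery.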